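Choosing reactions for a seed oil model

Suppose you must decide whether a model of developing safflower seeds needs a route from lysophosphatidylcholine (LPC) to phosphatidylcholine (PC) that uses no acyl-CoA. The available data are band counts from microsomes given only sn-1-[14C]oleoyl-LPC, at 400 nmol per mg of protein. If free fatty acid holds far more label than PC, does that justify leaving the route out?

Those counts cannot rule it out. A large LPC excess can give mainly fatty acid in membranes that make mainly PC near their native LPC level.

1. Measure the native pool and repeat the assay near it, because your dose may have hidden transacylation. Use about 4 nmol per 360 µg of protein in 0.1 M phosphate, pH 7.2, at 30 °C. Stop within 16 minutes, with substrate left.

2. Include ten times the pool, the original dose and heated blanks at equal protein. The high-dose effect has only slight evidence behind it and no known threshold.

3. Resolve diacylglycerol, which can take about a quarter of the product label. It probably comes from PC, so run the model with and without it in the route's total.

4. Check for substantial sn-2 label using phospholipase A2, because residual acyl-CoA produces PC labelled mostly at sn-1.

5. Double the amounts at the matched dose to allow for label dilution. Treat them as estimates, since this assumes that native and added LPC mix fully and react alike.

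If the low dose yields appreciable PC with substantial sn-2 label, keep the route in the model.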